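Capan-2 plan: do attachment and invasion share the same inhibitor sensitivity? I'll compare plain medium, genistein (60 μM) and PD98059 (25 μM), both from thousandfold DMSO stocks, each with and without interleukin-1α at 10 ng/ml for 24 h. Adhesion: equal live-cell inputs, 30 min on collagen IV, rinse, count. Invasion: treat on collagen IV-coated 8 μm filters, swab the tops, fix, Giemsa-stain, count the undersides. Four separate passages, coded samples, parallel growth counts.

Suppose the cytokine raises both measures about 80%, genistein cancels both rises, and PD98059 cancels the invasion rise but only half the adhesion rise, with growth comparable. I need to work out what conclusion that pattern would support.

The useful comparison is the cytokine's effect within each drug condition, which your design provides. Taking each condition's unstimulated value as 1, adhesion rises to about 1.8 in plain medium, stays at 1.0 with genistein and reaches 1.4 with PD98059, while invasion gives 1.8, 1.0 and 1.0. Equal live inputs and comparable growth make cell number an unlikely explanation.

Your inhibitor wells contain DMSO and your plain medium does not, so the solvent could in principle be credited to the drugs. However, a thousandfold dilution leaves 0.1%, which usually does little to carcinoma cell attachment or movement over a day. To explain your result it would have to erase an 80% cytokine response, since a simple baseline shift is covered by your wells without cytokine. It is also identical in both drug arms, so it cannot explain their different effects on adhesion. Matching it in the control is tidy, but I would not expect that to change the reading.

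The other question is whether 25 μM PD98059 blocks MEK completely. Some residual ERK activity is plausible, and it could sustain part of the adhesion response while being too little for invasion. That would leave the difference in sensitivity intact, but you would want to see phospho-ERK fully suppressed before calling the remaining adhesion MEK-independent.

The pattern would support overlapping but different inhibitor sensitivities at these doses. Both interleukin-1α responses need a genistein-sensitive step, consistent with tyrosine kinase signalling, although genistein is too broad to identify the target. The invasion rise depends on PD98059-sensitive signalling, most likely MEK/ERK, whereas the adhesion rise is only partly sensitive to it. The extra attachment that survives PD98059 is therefore not enough by itself to increase passage through the filter.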